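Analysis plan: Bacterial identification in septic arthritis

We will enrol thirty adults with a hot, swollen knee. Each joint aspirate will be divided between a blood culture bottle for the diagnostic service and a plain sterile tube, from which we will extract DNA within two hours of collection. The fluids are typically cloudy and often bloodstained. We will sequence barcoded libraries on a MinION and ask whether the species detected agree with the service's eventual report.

The usual approach is to deplete human cells before extraction, and its weakness is that it can leave scant, impure DNA that ruins a nanopore run. That risk is seldom worthwhile for broth from a flagged blood culture. There, growth has already made most of the DNA microbial, the gain is only about 1.6-fold, and direct extraction with inhibitor removal is enough.

Our DNA, however, comes from the plain tube, which is never incubated. Nothing has enriched the bacteria, and white cells will contribute nearly all the DNA. For a host fraction h, perfect removal multiplies microbial yield by 1/(1−h) at equal throughput, which is a hundredfold if h is 0.99. We will therefore deplete as usual.

1. We will reserve a small untreated portion of each pilot specimen and carry a negative control through every batch.
2. We will selectively lyse human cells and digest the released DNA with a depletion kit suitable for body fluids, following its instructions.
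3. We will collect and lyse the remaining microbes, then purify their DNA.
4. We will quantify by fluorometry and read both absorbance ratios where the concentration permits. Impure extracts will be bead-cleaned and rechecked before they can join a pool.
5. We will prepare libraries with a low-input PCR barcoding kit, since little DNA may remain, and monitor pore survival after loading.
6. We will filter residual human reads, classify the remainder and interpret each organism against the negative control.
7. We will compare identifications with routine culture and report microbial read counts alongside them. A negative sequencing result will not exclude infection.

How well depletion works in these viscous fluids needs checking locally. For the first few specimens, treated and reserved portions will run on separate flow cells, and microbial bases per hour will show the actual benefit.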